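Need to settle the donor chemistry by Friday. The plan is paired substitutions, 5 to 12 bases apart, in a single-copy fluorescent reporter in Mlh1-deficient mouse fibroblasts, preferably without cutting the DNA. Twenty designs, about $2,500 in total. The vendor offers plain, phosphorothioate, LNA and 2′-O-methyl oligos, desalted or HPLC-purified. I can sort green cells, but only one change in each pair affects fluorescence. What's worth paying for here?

Buy desalted oligos and pay for three phosphorothioate linkages beside the unselected change, plus a pilot and sequencing. Your cells already lack mismatch repair, so the main risk is that the oligo gets trimmed, giving green cells that lack the second change.

I'd start with a 25-mer with the fluorescence change at base 13, lengthening it for wide pairs to leave about four bases outside the second change. Where you have the choice, put that unselected change on the 5′ side.

Here is how I'd rank the extras:

1. Phosphorothioate is worth it on the three linkages immediately 3′ of a 5′ arm change. For a change at base 5, those are 5 to 6, 6 to 7 and 7 to 8. An endonuclease appears to clip this arm, and any cut between the changes discards the outer one. A block at the 5′ end therefore won't help, and one further inward protects less well. Leave other linkages plain, since phosphorothioates can be toxic.
2. LNA is worth it on the unselected base if that falls in the 3′ arm, which seems to be trimmed by exonucleases. Avoid more LNA further out, which lowers yield. LNA at the central mismatch mainly serves to evade mismatch repair, so it is optional here.
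3. HPLC adds little at this length. Consider it only for a modified design you'll use repeatedly.
4. I'd skip 2′-O-methyl, which has no clear advantage here.

On Friday, order only the pilot if you can, since protection may not work equally well at your locus or at every spacing. Take one 5-base and one 12-base pair, each on both strands, plain and protected as suits the arm, for eight oligos. Add a fluorescence-only oligo as a positive control, and include a mock transfection for gating. If everything must go in together, order all twenty with the second change in the 5′ arm and the three linkages beside it, plus plain versions on the other strand.

Transfect actively dividing cells and sort at about day four. Yields may be 0.01 to 0.1% or lower, so start with several million cells. Expand the green cells for a week to dilute leftover oligo, then sequence amplicons using primers outside the donor. Choose the design giving the most viable double edits, since green percentage alone can mislead.

Budget roughly $500 for the pilot, $500 for the final oligos and $1,000 for barcoded sequencing, keeping $500 in reserve. If widely spaced pairs still separate, try 40 to 45 bases with the pair centered. Prime editing is the fallback, provided a nick is acceptable.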